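The glycine test is meant to separate two subspecies of Campylobacter fetus, only one of which should grow at a concentration of 1%. Some members of the other probably tolerate just enough glycine to cross that line, so they receive the wrong name and their subspecies is underreported.

Organoid counting has a similar weakness. Requiring a visible structure misses mammary progenitors whose clones stay small, making them seem rare. Replating every well, including those that look empty, reveals the cells that inspection overlooks.

In each, a boundary drawn around typical examples cuts off genuine ones.

**Worked case**

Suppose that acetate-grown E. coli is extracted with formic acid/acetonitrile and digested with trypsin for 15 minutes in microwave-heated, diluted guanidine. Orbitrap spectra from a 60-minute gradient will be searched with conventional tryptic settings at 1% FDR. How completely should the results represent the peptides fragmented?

Conventional settings also draw a boundary in advance, and whatever lies outside appears not to exist. The usual two missed cleavages act as the glycine line, while long, partly digested peptides resemble the overlooked clones. Because they can form the majority here, the results will be sparse and will overstate how well trypsin worked.

Allowing five typically identifies about 2.4 times as many peptides. The narrow search cannot disclose this, so examine its rejects by plotting neutral masses for all fragmented precursors. Admit peptides to about 6,000 Da, adjusting length and charge limits too. Test two through five missed cleavages at fixed FDR, and higher while counts increase, then retain the lowest limit close to the plateau.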